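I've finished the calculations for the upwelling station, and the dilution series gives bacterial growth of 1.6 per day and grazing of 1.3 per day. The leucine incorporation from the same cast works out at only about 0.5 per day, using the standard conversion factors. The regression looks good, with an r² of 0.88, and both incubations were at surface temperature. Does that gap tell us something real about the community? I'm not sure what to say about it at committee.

Not necessarily, because a threefold gap is within the uncertainty of these methods. I'd check these in order:

- Conversion factors are likeliest. Recalculate with 1.55 to 3.1 kg C per mol leucine and 10 to 20 fg C per cell, which alone spans fourfold.
- Starting counts calculated from mixing ratios miss bacteria that pass 0.2 µm filters, inflating both growth and grazing. Refit with measured counts, or estimate them as N × [D + (1 − D) × f], for whole-water count N, whole-water fraction D and passage f. Try f = 0.1 until you can count your filtrate.
- Dilution may have stimulated growth through organic matter released during filtration, even with a good r². Compare leucine uptake per cell in diluted and whole water.
- Leucine may have been below saturation in rich upwelled water. Test 10 to 80 nM.

If your starting counts were measured, tell the committee that grazing appears to remove about 80% of production, while absolute growth is method-dependent, at 0.5 to 1.6 per day. Otherwise, refit first. Propose measuring leucine uptake and cell increase in the same bottles next time to get a local conversion factor.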